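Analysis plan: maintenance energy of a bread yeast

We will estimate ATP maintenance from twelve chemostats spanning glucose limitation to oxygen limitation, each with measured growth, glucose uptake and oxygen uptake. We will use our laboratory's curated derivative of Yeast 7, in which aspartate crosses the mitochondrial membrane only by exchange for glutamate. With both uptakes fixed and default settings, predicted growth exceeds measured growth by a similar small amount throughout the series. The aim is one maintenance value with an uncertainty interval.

We will fit maintenance directly. Network repair has to come first when overprediction is concentrated at high glucose-to-oxygen ratios, as happens in standard Yeast 7 through a loop using the unsupported aspartate transporter r_1117. Our model carries only the genuine aspartate-glutamate exchanger, so that route is absent. The even offset also gives no reason to search for another loop.

For each chemostat, glucose exchange (r_1714) and oxygen exchange (r_1992) will stay fixed at the measured rates, with negative signs for uptake. We will scan a shared maintenance flux, maximize growth in all twelve conditions, and retain the feasible value with the smallest sum of squared growth errors. Resampling whole chemostats with replacement and refitting will provide the interval.

We will report the slope and intercept of predicted against measured growth, together with residuals plotted against the uptake ratio. Correlation will be secondary because it is insensitive to errors of scale. The estimate will apply to this model and the sampled oxygen range, and will not be extended to anaerobic growth.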